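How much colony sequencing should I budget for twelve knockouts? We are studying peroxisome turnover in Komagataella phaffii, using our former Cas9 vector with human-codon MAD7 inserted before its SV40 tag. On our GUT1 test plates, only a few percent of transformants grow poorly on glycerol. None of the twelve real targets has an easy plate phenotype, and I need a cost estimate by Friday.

The usual calculation, ln(0.05)/ln(1−p) colonies per gene for 95% confidence, treats your disruption frequency p as fixed, but the SV40 nuclear localization signal may be suppressing it tenfold. Before budgeting, compare it with one C-terminal signal from the host's Set7, ideally across several coding sequences, since the choices interact. Host codon optimization can make matters worse. If p rose from 0.03 to 0.5, you would need five colonies instead of 99. That gain isn't assured across loci, so measure p at a few real targets and budget from those.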